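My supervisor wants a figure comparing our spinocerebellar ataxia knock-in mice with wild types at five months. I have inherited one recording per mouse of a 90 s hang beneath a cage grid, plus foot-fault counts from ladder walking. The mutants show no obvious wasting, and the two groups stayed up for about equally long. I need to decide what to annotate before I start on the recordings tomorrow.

I should score hanging by the forelimbs alone as a tentative mark of competence and keep it out of the error count. Wild types may do it many times more often, probably because only a secure climber can spare its hind grip. Penalising it would flatter mutants that simply stay put.

With genotypes hidden, I will mark each hindlimb release, keeping separate labels for forelimb releases, which get no direction, and for obvious misses or grip losses causing an immediate fall. I will also count and total the pauses, where more is worse. A 3 s floor could lose many, so I will pilot 1 s on coded clips and then freeze the rule.

Latency and the number reaching 90 s go in the figure too. Raw counts will do if hang times really match; otherwise I will divide by time hanging.

Support for this reading is thin, and fatigue or low exploration could mimic ataxia. I will check Spearman correlations with ladder faults within each genotype, and rethink if releases track faults or early falls.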